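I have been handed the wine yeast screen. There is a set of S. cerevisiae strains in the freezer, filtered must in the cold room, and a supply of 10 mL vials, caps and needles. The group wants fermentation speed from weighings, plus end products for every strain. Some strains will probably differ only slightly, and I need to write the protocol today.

Small differences call for tight replicates. My instinct is to shake for uniformity, but in vented vials this small, shaking adds scatter, probably through oxygen. I will use 5 mL standing still, which has the best repeatability of the setups tested.

Could I stretch the must by shaking 3 mL? That would be worse. Although acetic acid tends to drop when 5 mL is shaken, at 3 mL both it and acetaldehyde greatly overshoot anything normal for wine. I would miss that on the balance, since the mean curves can look just like those from larger shaken vessels.

My bench steps will be these:

1. I inoculate 5 mL of sterile-filtered must with 2 × 10⁶ viable cells/mL.
2. I cap tightly, insert a 26G needle, and leave the vials at 24 °C.
3. I weigh two or three times a day, divide mass lost by must volume, and smooth with loess at span 0.45.
4. I take theoretical CO2 as 0.482 × initial sugar, both in g/L. Lag is the time to 2 g/L released, and I subtract it from the times to 35%, 50% and 80% of theoretical CO2.
5. I confirm that sugar is under 1.5 g/L before comparing end products.

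The evidence for this choice is narrow and other labs do not all agree, so a pilot comes first, with four strains and six replicates per candidate condition. For every trait I will calculate the coefficient of variation, CV = 100 × standard deviation / mean, within strains and average across them. I will total those averages separately for kinetics and metabolites and prefer the lowest totals. Total CO2 loss should have a CV under about 3%. If the strains generally exceed both 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid, I will suspect aeration.

Must above 220 g/L sugar, another species or different vessels would mean piloting again. If anyone wants oxygen responses, I will add shaken 5 mL vials as a separate treatment with extra replicates.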